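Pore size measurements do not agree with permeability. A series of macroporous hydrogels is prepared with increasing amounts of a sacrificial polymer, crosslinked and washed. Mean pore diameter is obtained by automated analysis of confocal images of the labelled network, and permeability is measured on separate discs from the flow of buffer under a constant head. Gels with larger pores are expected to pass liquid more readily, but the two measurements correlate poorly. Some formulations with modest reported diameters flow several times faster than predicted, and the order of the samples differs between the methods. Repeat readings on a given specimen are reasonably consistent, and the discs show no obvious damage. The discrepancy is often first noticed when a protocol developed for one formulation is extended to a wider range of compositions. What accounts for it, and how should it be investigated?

The likeliest explanation is connectivity. Imaging reports cavity size, whereas flow depends on the throats between cavities. More sacrificial polymer can turn large, isolated droplets into finer, continuous channels that flow much faster.

Investigate in this order:

- Test connectivity by perfusing 2 MDa fluorescent dextran through discs that rank differently. Unfilled pores are closed or poorly connected. Compare permeability with connected porosity times throat diameter squared, measured in 3D.
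- Check segmentation against raw images, since watershed splitting turns long channels into small pores. Use local thickness instead. Even with correct masks, it treats matrix droplets trapped inside pores as walls, undersizing affected formulations. Count droplets isolated in 3D as pore space, and check against manual wall-to-wall measurements.
- Image full cross sections for skins or residual polymer, then trim or wash longer.
- Run a nonporous disc to expose edge leaks, and vary the head to reveal compression.

If throats are unresolvable, report permeability and diameter as separate properties.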